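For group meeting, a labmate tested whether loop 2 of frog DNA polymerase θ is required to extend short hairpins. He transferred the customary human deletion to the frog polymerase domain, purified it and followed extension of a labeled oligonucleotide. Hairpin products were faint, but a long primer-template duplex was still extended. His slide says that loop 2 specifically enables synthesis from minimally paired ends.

That claim is premature. The customary deletion can take a primer-contacting arginine at its boundary, whose loss alone may cripple hairpin extension. A long duplex could tolerate either that loss or removal of the loop body, so it cannot separate them.

He should locate the arginine using a DNA-bound structure, delete only the disordered interior, restore just the arginine to his original deletion, and change it to alanine in the intact protein. If a thousandfold enzyme titration against wild type shows only the last of these three impaired, the hinge is responsible on this hairpin.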